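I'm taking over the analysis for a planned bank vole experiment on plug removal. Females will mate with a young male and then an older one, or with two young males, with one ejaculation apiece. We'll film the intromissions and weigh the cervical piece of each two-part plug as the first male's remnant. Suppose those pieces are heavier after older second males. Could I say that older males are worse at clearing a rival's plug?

That reading uses location to establish ownership. Yet when fresh material is pushed against an earlier deposit, the two can become one mass, and a later crack can run through the newcomer's share. What looks like a leftover then includes some of its replacement.

This can happen in bank voles: the cervical piece may carry both males' protein, and the rear piece just part of the second male's. My "remnant" would be too heavy by exactly the amount missing from his plug. Older males might clear rivals perfectly well and simply leave more of their own material at the cervix. Weighing can't distinguish that from poor removal, so I couldn't make the claim.

I'll log positions, piece weights and totals, but put both individual masses down as missing for suspected mixtures, and report the count. Those females can stay in the retention analysis, marked unconfirmed where we judge by appearance. Confirming that any first-male material remains would need isotope labelling. To learn whether older males make bigger plugs, I'll request a separate single mating for each male, at least a week after his last.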